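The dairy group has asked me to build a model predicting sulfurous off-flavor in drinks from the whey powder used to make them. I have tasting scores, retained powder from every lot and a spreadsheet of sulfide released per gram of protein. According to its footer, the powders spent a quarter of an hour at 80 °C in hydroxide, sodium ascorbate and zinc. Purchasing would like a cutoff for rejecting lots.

Any cutoff will inherit the faults of that sulfide column, and the footer worries me. Those are conditions under which ascorbate drags albumin's yield far down, although the alkali would have done the work by itself. I cannot assume that every whey lot loses the same fraction, or that fifteen minutes completes the reaction. Rescaling is therefore unsafe, and I need fresh numbers.

I'll request reruns on 0.5 mg of protein per tube, containing nothing else but trisodium phosphate at 0.2 M, SDS at 0.12 M and zinc acetate near 40 mM. Phosphate should be steadier than hydroxide. Everything goes in before a 45-minute shake at 95 °C with the lids closed, and the washed precipitate is then quantified as methylene blue.

Splitting one powder with and without ascorbate under the old conditions will show how much it mattered for whey. I also want spike recovery and several heating times checked. After that I can see whether alkali-labile sulfur predicts flavor at all, and test any threshold on lots withheld from the fit.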